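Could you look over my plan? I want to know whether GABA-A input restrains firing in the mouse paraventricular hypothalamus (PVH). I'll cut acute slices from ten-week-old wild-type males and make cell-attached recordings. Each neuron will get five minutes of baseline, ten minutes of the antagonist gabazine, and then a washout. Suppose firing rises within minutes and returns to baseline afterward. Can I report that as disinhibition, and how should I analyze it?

Yes, you can. That interpretation becomes unsafe when γ2, a GABA-A subunit, is genetically deleted from the adult mouse PVH and the animals are followed for weeks. There, apoptosis is abundant by eight weeks and tissue is lost by twelve, so phenotypes cannot be assigned to signaling without checking survival.

You are applying a drug for minutes to wild-type tissue and following the same living neuron before, during and after it. Delayed cell loss cannot explain a reversible rise in that neuron's firing. You don't need caspase staining, neuron counts or a replacement mouse line.

Run it in the usual way:

1. Establish a stable baseline, keeping temperature and perfusion constant.
2. Measure firing over equal windows at baseline, at the drug plateau and after washout.
3. Include vehicle applications, and set exclusion criteria for unstable recordings in advance.
4. Compare each neuron with itself, accounting for cells that come from the same mouse.

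If firing rises with gabazine and recovers on washout, report that GABA-A input restrains these neurons and that blocking it disinhibits them.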